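An immunologist might assume that any standard marker will reveal vesicles shed by mouse B cells. Yet with interleukin-4 as the only stimulus, blots reliably detect CD9 but not CD63 or CD81. Nobody knows why, and the wrong choice rejects real vesicles.

A diagnostic lab can likewise miss papillomavirus integration into human DNA. A short PCR target reports only breaks that interrupt it, so viral genomes opened elsewhere look intact. In each case, one probe covers only some forms of the thing sought.

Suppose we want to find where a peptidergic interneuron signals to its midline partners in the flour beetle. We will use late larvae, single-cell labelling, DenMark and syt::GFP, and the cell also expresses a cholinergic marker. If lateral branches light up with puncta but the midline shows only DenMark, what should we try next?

Again, a lone probe would be covering several forms, and whichever escapes it would seem missing. Our CD81, or our short PCR target, is syt::GFP, though the resemblance is only logical. In fly CCAP neurons it probably marks chiefly dense-core peptide vesicles. If beetles are similar, we could dismiss a real clear-vesicle connection, and the lateral puncta wouldn't warn us.

That is a suspicion, so test it. Image nsyb::GFP alongside peptide staining. Midline nsyb::GFP with DenMark but no peptide would suggest both input and output. Then settle it with serial-section immunogold electron microscopy, looking in identified profiles for clustered clear vesicles or a dense bar facing a postsynaptic thickening.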